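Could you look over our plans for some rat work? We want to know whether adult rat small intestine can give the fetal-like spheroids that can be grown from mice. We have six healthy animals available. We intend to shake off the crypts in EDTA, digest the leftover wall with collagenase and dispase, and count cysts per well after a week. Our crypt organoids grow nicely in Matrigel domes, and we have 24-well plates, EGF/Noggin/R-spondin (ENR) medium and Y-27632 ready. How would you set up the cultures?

The usual approach is to stir the pellet into Matrigel as you do for crypts, but that denies the cells a chance to attach to a surface. Even in mice, it fails for roughly two animals in three, so empty domes would tell you little about rats. Mouse digests allowed to attach first nearly always grow.

Set 150–200 µL Matrigel in each well at 37°C. Spread the washed cells over it in about 250 µL liquid ENR, and incubate for one hour at 37°C in 5% CO2. Gently draw off the medium and loose material. Only then add 100–150 µL Matrigel, let it set, and feed with 500 µL ENR containing 10 µM Y-27632. Putting gel-suspended cells on a precoated well skips the attachment that matters.

Change to basal medium after 48 hours, feed every other day, and look for clear cysts around day six. Check that they keep growing without mesenchyme or added growth factors.

The benefit rests on one laboratory's mouse work and is not established in rats. Divide your first two digests between this format and domes before committing the other animals.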